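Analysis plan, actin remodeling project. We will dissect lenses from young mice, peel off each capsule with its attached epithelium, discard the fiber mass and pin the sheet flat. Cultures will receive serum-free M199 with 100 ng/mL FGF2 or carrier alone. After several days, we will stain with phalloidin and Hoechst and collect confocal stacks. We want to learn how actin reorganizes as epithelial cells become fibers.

The FGF2 dose would need lowering if we were maintaining intact mouse lenses for a day. Their equatorial fibers stay near normal at about 1 ng/mL, and even 5–25 ng/mL further suppresses basal protrusions and crowds the tips. Our preparations, however, are epithelial explants that must be induced to differentiate, which requires a high dose. We will therefore use 100 ng/mL as planned. We will score elongation and actin organization blind to treatment and compare FGF2 with carrier, counting each animal as one biological replicate.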